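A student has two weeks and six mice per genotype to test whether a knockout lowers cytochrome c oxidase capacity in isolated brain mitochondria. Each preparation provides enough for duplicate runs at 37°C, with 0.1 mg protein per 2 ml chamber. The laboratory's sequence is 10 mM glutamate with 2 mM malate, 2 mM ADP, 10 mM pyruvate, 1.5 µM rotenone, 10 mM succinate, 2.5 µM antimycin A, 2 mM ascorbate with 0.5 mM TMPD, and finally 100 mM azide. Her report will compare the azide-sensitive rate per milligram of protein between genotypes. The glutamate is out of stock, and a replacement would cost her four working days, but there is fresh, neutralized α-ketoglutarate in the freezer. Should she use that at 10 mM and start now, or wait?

Let's start from what we will report, which is the rate with ascorbate and TMPD minus the rate after azide. By then rotenone and antimycin A have blocked complexes I and III, and TMPD is feeding electrons straight to cytochrome c. Glutamate has no part in that supply, so the swap matters only if α-ketoglutarate harms the mitochondria beforehand or interferes with the measurement.

Could it leave them poorly energized early on? Brain mitochondria oxidize it readily, and pyruvate and succinate follow anyway. Malate competes with it for transport, which could change the early rates, but we aren't comparing those. Nor should a different rate of oxygen use matter much with only 0.1 mg of protein in 2 ml, since we would reoxygenate as usual if needed. Adding 10 mM of the free acid could shift the pH, and with it TMPD autoxidation, but this stock is neutralized and fresh.

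It is also a reactive keto acid, and that deserves more thought. Keto acids bind cyanide as cyanohydrins, which can relieve inhibition of the oxidase and spoil the background subtraction. But we are using azide, which is not trapped that way. Keto acids also consume hydrogen peroxide, which could slightly alter the chemical oxygen background. However, the standard sequence already contains 10 mM pyruvate, which does the same, and we measure that background in each chamber with both acids still present. Finally, α-ketoglutarate can bind metal ions weakly, but it will not strip the buried copper or heme iron from the enzyme.

None of this gives us a reason to lose four of about ten working days. I am confident the genotype comparison will be just as valid, so she should start now with 10 mM α-ketoglutarate and use it for all twelve mice.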